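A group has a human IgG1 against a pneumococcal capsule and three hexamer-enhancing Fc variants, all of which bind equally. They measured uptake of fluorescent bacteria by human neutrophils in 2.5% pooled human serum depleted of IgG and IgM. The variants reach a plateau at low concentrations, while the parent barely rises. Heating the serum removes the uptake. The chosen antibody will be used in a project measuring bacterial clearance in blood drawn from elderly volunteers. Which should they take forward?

Start from what produces the signal. Antibody binds the capsule, the serum deposits complement on the bacterium, and neutrophils engulf it. Each curve therefore describes an antibody paired with one source of complement.

That pairing can mislead when the next experiment takes place in mice. A wild-type IgG1 that looks nearly inactive in human serum can work in mouse serum and protect mice, so a human screen may overstate a mutant's lead. Such a project needs 2.5% mouse serum in the screen, with its own heated control.

Here the antibody is going into human blood. The screen and the application use complement from the same species, so human serum is the right choice, and mouse curves would add nothing to the decision.

Proceed as usual. Check that the no-antibody and irrelevant IgG1 controls are low. At a common level of mean neutrophil fluorescence, calculate advantage = parent concentration ÷ variant concentration. If the parent never reaches that level, use its highest concentration and report a lower bound. Confirm the best variants in 5% normal human serum, which contains natural antibodies, and take the strongest forward.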